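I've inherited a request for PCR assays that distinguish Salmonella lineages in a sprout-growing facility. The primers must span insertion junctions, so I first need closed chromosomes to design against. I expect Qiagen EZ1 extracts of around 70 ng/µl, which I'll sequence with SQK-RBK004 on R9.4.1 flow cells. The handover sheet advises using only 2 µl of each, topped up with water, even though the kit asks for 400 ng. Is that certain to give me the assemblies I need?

No, it isn't certain, but it is the right default. More than 2 µl of EZ1 eluate inhibits the rapid preparation. I'm relying on bench experience for that, rather than a documented comparison, and 2 µl is a workable limit rather than a proven optimum. Pipetting nearly 6 µl to make 400 ng would compromise the libraries on which my primer design depends.

At 70 ng/µl I get 140 ng. About 125 ng of diluted, unpurified DNA can close a Salmonella chromosome from long reads alone. That is established for a single Heidelberg strain, and closure may be less dependable than at full input. Still, routine cleanup gives no detectable improvement in depth, read length or closure, so I'll reserve AMPure beads for extracts that supply well under 125 ng in 2 µl.

After Qubit readings, I'll combine 2 µl of each adequate extract with 5.5 µl of water and run twelve barcodes for 48 hours. I'll assemble in Flye, send any open chromosome through Canu, and design primers against the closed sequences.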